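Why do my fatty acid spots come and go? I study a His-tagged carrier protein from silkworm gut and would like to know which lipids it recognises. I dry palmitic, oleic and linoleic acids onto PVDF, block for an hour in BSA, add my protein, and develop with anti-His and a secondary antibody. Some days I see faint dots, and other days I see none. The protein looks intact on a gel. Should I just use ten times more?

**Best answer:** Each dot records protein that managed to reach the dried lipid and remain there. The exposed part of a lipid is tiny, and your membrane meets bulky BSA an hour before it meets your carrier. That order can make real binding faint, erratic or invisible, possibly because the blocker covers the lipid. Let the two proteins arrive together. Yours can then compete, while the large excess of blocker still coats the membrane.

1. Dissolve the lipids in 65:35:8 chloroform:methanol:water, making tenfold dilutions from 10 to 0.01 mg/mL. Spot 0.5–1 µL onto PVDF and dry for 30–60 minutes.
2. Make fresh 3% BSA or 5% skimmed milk in PBST, which is PBS with 0.1% Tween 20. Old buffer can spoil the assay. Stir in your carrier at 1–5 µg/mL.
3. **Lay the dry membrane directly in that mixture, with no earlier blocking.** This is the change that matters. Rock for 1.5 hours at room temperature or overnight at 4°C.
4. Give it four 10-minute washes in PBST.
5. Apply anti-His and then HRP-conjugated secondary, each for an hour at room temperature in blocking buffer, with the same washes after each.
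6. Image by chemiluminescence without saturating the spots.

If the dots remain weak, spot more concentrated lipid. Extra protein invites background and false signals, bigger drops mostly make wider spots, and longer incubation is unlikely to add much.

Include a solvent spot, nonbinding lipids, an unrelated His-tagged protein and a known binding pair. The evidence for this order is mostly qualitative and comes from one laboratory, so I cannot promise a particular gain. Test replicate strips both ways, with equal time in protein and a shared exposure. Either order can produce false positives, so verify any new partner by microscale thermophoresis or liposome sedimentation.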